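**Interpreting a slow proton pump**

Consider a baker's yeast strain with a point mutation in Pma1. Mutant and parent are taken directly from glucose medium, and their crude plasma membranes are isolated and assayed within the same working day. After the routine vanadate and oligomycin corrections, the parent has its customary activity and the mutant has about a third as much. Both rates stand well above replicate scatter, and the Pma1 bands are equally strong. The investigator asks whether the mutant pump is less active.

A strong band with weak activity sometimes reflects sample history. Cells deprived of glucose lose roughly four fifths of their Pma1 activity, and membranes stored frozen can lose about half, even in glycerol. After both treatments, the pump may be undetectable, with any remaining response to vanadate coming from background ATPases.

Here the cells came directly from glucose and the membranes were never stored. Neither source of loss was present, as the parent's normal rate also suggests. The results can be read in the ordinary way, and there is no reason to change the preparation.

Divide each corrected specific activity by the relative amount of Pma1 in that sample, using band intensities within the linear range of detection. Then express the mutant value as a fraction of the parental value, with uncertainty estimated from independent cultures. Because the bands are equal, normalization leaves the ratio at about one third. The investigator should report that, under these assay conditions, the mutant hydrolyzes ATP at about a third of the parental rate per unit of Pma1.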